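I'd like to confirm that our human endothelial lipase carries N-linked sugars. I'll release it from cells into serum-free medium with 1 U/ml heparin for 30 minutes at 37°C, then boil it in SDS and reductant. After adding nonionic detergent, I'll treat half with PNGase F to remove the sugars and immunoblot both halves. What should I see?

Most people would worry about serum albumin distorting that part of the gel, but your medium has no serum. More interesting is the warm interval before denaturation, when an unprotected molecule can keep changing. Worm RNA, for instance, can fragment during slow, warm lysis, probably through nuclease action, while its yield stays normal. Under your conditions, heparin can shorten the soluble lipase's activity half-life from roughly 25 minutes to 15, so an activity experiment would need a baseline matched for heparin and time.

That loss matters only if the readout requires working enzyme. You are boiling yours anyway, and its sugars are covalently attached. Run the blot as planned, and expect the treated band to migrate faster than the untreated one.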